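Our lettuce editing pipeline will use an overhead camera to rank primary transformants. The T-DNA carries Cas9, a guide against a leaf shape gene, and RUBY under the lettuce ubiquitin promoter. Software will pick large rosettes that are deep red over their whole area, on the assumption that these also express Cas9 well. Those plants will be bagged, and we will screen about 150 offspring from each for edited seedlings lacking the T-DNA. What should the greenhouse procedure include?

1. Set the software to retain some patchy plants too. Solid red primary transformants set selfed seed less often than patchy or green ones, and yield from nothing to about 50 seeds, far short of 150. Rosette size and yellow pollen do not show that a plant will self.

2. Stagger sowings of untransformed lettuce so that fresh pollen is available when the first heads open.

3. Wipe that pollen onto the stigmas of the red plants, label the heads, and harvest about two weeks later. These plants work as mothers in crosses but fail as fathers. Crossing gets you offspring, though not necessarily more than bagging would.

4. At first bloom, mark roughly ten crossed and ten selfed heads on each of a few red and green plants. Count filled seed after two to three weeks to learn how large a screen is realistic.

5. Store crossed seed separately. Hybrids receive an unedited allele, so T-DNA-free homozygous mutants will take another generation.

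6. Continue hand pollination on every top-ranked plant unless its selfed counts will cover the screen.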